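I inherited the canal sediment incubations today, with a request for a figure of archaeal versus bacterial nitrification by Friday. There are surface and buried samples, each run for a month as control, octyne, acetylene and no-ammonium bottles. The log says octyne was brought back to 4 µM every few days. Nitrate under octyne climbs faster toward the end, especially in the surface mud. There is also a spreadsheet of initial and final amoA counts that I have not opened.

That accelerating nitrate curve suggests something is multiplying under octyne, and I cannot assume it is archaea. Bacteria can stay active despite redosing, so my surface signal might just reflect weaker inhibition. I will open the spreadsheet first and see whether bacterial amoA rose in those bottles. If so, subtraction would overcredit archaea. I will instead fit nitrate and both populations' growth across all treatments, letting each layer have its own residual bacterial activity under octyne. My figure will then show each group's fitted rate without inhibitor, integrated over the month.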